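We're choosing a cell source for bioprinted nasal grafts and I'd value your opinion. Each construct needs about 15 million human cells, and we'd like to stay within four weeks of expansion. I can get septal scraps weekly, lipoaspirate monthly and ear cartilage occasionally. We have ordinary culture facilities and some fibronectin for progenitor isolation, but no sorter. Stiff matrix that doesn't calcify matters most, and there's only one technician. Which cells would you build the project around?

I'd build it around unsorted septal chondrocytes. They are your most regular supply, make hyaline matrix with little tendency to calcify, and have been used clinically for nasal reconstruction. Fibronectin panning can retain about half of a septal digest, so it adds work and costs cells without necessarily improving growth or matrix. Results vary between labs, so compare panned and unsorted cells in pellets before adopting it.

1. Remove the perichondrium and any bone, mince, and digest overnight in 0.15% collagenase II. Expect roughly 2 to 4 million cells per gram, varying by donor.
2. Seed at 5,000 to 10,000 per cm² in DMEM/F12 with 10% FBS, 5 ng/ml FGF2 and 1 ng/ml TGF-beta1.
3. Harvest by P2, aiming for 20 million to cover printing losses. From half a million cells, that is five to six doublings, usually two to three weeks.
4. Mature the prints for four to six weeks with 10 ng/ml TGF-beta3 and ascorbate-2-phosphate. Check stiffness, collagen II and alizarin red staining, and add a polycaprolactone frame if they must bear load early.

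Ear chondrocytes are my second choice, especially for flexible alar grafts, but your supply is patchy. Adipose stromal cells alone tend to make weaker, fibrous matrix and can mineralise, though they can stretch a small chondrocyte harvest in co-culture. I'd try progenitors, grown from single colonies, only if you later need much more expansion.

With one technician, freeze several donors at P1, screen each in pellets, and print from the best.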